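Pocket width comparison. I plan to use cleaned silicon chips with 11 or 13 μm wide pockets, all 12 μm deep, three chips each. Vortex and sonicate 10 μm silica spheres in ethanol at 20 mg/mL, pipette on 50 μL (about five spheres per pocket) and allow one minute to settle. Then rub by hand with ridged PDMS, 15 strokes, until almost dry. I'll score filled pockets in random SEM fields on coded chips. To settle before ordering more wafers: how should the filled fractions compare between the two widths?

If I follow one sphere, it falls through ethanol at roughly 50 μm per second, so a minute is enough to reach the chip. It probably lands between pockets, and the PDMS ridges then sweep it across many openings. With five spheres per pocket and 15 strokes, each vacancy gets repeated chances to fill. Once seated, the sphere's top lies about 2 μm below the surface, largely out of the ridges' reach. Neither width can seat a second sphere, and one perched on top should be swept away.

I wonder first whether the 11 μm pocket is too tight. The sphere has only 0.5 μm of clearance on each side, against 1.5 μm in the wider pocket, and must displace ethanol as it enters. Sinking unaided could take roughly tens of seconds. But the rim guides it inward, and the PDMS presses with far more force than the sphere's weight. Clearance would become limiting if an appreciable share of spheres approached 11 μm, which is unlikely with a narrowly sized batch.

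Could drying be doing the filling? Most of the 50 μL is still there after a minute, so the sphere stays submerged until rubbing starts. Later, a receding meniscus may help seat it, but that acts on both widths and affects how I explain the filling more than the comparison. As the last ethanol leaves, capillary forces hold the sphere against the floor or wall. Adhesion then far exceeds its weight, so it should stay put on the way to the SEM, even in the looser pocket.

I therefore expect both widths to be nearly full, with little difference between them. Any small advantage would probably go to 13 μm, but I wouldn't order wider pockets expecting a substantial gain in filling. If precise positioning matters, I'd choose 11 μm.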